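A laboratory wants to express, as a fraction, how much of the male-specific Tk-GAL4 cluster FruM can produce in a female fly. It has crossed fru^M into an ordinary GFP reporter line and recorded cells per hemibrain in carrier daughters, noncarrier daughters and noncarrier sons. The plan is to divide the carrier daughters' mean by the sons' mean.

Each count arises from two events: development specifies a neuron, and the reporter makes it visible. Specification depends on sex and on both fru alleles. Write the mean count as C = p × N(sex, allele 1, allele 2), where N is the number of neurons and p is the fraction detected.

With equal detection, the planned ratio is N(female, fru^M, +)/N(male, +, +). This measures what FruM can do only if the partner allele is irrelevant. Yet fru^M/+ females form an incomplete cluster, while fru^M/fru^4-40 females form a full one. Each has one FruM-producing copy, so no correction for copy number can repair the ratio. The mechanism is unknown.

It follows that the genotype must change. Breed the fru^4-40 deficiency into the reporter line, cross to fru^M and calculate:

R = C(fru^M/fru^4-40 females)/C(fru^M/fru^4-40 males).

Expect R near one. Check the denominator against +/+ and +/fru^4-40 males, and retain noncarrier females as the baseline. Score faint cells to keep p high. Finally, avoid labeling with fru^FLP, because this hypomorphic knock-in changes one of the alleles on which N depends.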